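Near −45 °C, a well-soaked acrylic latex film releases a little heat as some of its bound water freezes. A freshly wetted film gives no such signal, probably because the water has yet to work its way inside. The hurried analyst records zero for something that a week's immersion would reveal.

An enzymologist can make the same entry. Enzymes that break open bacteria turn a cloudy suspension clear, but weakened variants may idle for an hour first, and a short assay finds no activity. In both examples, the time allowed decides whether a capacity is seen at all.

**Worked case**

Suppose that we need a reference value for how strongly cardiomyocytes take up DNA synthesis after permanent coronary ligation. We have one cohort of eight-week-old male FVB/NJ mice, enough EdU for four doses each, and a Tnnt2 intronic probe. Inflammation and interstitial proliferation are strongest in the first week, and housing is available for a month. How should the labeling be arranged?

There is only one chance to observe, and the most conspicuous events invite us to take it early. Yet a date chosen for rapid processes will undercount any that develop after a lag. Cardiomyocytes dosed during the inflammation would resemble the freshly wetted film or the idling enzyme, and the reference value would come out near zero.

The remedy differs, however. Extra time does no harm to a soak, but EdU records only replication shortly after each dose, and the cardiac response fades by a month. One can be too late as well.

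The best available estimate, which is approximate and unexplained, places the peak at days 12–15. First-week labeling gives about a tenth as much or less. Therefore inject 200 µg intraperitoneally on each of days 12–15 and harvest on day 17. Only about 0.5% of border and 2% of infarct cardiomyocyte nuclei will label, so count roughly 5,500 and 1,300 respectively for 20% counting error.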